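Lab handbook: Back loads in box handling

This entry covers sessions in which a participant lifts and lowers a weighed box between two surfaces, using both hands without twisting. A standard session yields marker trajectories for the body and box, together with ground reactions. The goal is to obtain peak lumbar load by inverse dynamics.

These recordings arise as weight passes gradually between surface and hands, which hand forces calculated from box mass ignore.

1. Flag peaks in the first and last quarters of handling, because they tend to be inflated, by up to roughly 25%, and displaced towards pickup or placement.
2. Require the maximum vertical pelvis residual (the artificial balancing force) to stay under 5% of peak net external force, because averaging conceals brief errors.
3. Confirm important peaks with handle load cells, because results vary among laboratories and your setup may behave differently.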